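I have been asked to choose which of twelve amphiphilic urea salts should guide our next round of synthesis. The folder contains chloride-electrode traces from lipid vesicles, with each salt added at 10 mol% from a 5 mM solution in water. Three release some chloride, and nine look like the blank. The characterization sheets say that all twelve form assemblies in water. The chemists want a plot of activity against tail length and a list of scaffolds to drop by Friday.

That plot will only be as good as the nine zeros. Self-associating salts can appear inactive from plain water yet transport chloride when delivered from DMSO, so I could end up discarding useful scaffolds.

Before ranking anything, I'll have all twelve remade at 5 mM in neat DMSO and added straight to stirred vesicles, with no aqueous predilution. For 5 mL of 1 mM lipid, 100 µL delivers 10 mol%. Weak compounds will get larger aliquots, each with a matching DMSO blank, until solvent leakage interferes. I'll then fit blank-corrected efflux at 270 seconds to the Hill equation and rank by the dose giving 50% efflux.

I can't assume that the nine will recover. The evidence covers one family, labs disagree, and mostly aqueous stocks can match DMSO in a pH-gradient assay for unknown reasons. I'll therefore compare a few salts from DMSO, water and 95:5 water/ethanol at one dose on one vesicle batch.

The chemists will get their plot labeled with stock solvent and concentration, and no scaffold goes on the drop list without its retest.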